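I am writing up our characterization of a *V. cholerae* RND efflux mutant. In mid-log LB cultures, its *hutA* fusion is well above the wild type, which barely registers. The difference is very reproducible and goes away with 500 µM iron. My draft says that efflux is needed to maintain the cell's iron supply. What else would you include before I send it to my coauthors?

As drafted, your paper would probably mistake envelope stress for starvation. Efflux loss activates CpxR, which induces *hutA* even when other Fur targets do not move. Your rescue fits that explanation equally well, because iron turns Cpx off, presumably by repressing production of a siderophore that the mutant retains. Deleting the synthesis gene *vibF* also turns it off.

Give priority to two experiments. First, obtain mutant-to-wild-type ratios for *irgA*, *tonB1* and *vibF* alongside *hutA* under identical conditions. Second, repeat those measurements with *cpxR* removed from each strain.

For controls, follow Cpx activity with a *cpxP* fusion, and verify that your panel responds to an hour in roughly 130 µM dipyridyl, with reversal by equimolar iron. Include the *cpxR* deletions, since chelation can itself activate Cpx.

Several targets staying high without CpxR would support Fur derepression. If *hutA* rises alone and needs CpxR, write that you found no evidence of iron limitation in LB. That leaves open other media and local iron loss from respiratory proteins. Until then, describe iron status as undetermined.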